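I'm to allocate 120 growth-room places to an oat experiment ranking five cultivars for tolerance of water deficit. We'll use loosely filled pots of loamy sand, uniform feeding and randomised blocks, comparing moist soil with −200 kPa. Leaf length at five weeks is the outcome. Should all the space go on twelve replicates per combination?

Before counting pots, I notice that the treatment probably has a passenger: removing water also stiffens soil. Replication shrinks random error, but two influences that travel together in every replicate stay inseparable. I could rank these oats very precisely and still mistake a mechanical response for thirst.

Such soil can harden from about 0.3 to 1 MPa over this range, and well-watered wheat loses leaf length and tillers at 0.75 MPa. If oats behave similarly, which needs checking, I may mainly be ranking sensitivity to impeded roots.

I'll put sixty places into six replicates of the pot experiment, recording penetrometer resistance. The other sixty go to sand columns standing in nutrient solution, half carrying 17 kg on a 14 cm disc and half foam dummies. I'll compare stressed-to-control ratios, since absolute sizes may differ greatly, and take matching cultivar responses as support for impedance.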